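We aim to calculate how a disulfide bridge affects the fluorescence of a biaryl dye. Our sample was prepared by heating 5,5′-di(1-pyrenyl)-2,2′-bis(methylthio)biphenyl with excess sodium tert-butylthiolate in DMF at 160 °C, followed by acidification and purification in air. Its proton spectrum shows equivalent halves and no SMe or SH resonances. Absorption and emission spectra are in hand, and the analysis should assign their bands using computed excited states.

Modeling will wait until the sulfurs are counted. This preparation can expel one sulfur, giving mainly a dibenzothiophene that fits the same NMR description, so we could be modeling the wrong dye. Accurate mass with soft ionization will distinguish losses from the precursor of 62.019 for dibenzothiophene, 30.047 for disulfide, and 28.031 for dithiol. Sulfur analysis will resolve possible fragmentation. A narrow bay-proton doublet near δ 8.6 in CDCl₃ will serve as an early warning. Because precedent for the closure is slight, the measured formula will determine which molecule we compute.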